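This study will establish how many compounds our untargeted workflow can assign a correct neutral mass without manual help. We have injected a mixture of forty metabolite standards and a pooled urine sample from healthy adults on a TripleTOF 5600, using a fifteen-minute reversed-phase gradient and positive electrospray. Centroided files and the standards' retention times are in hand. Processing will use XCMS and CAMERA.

The main decision is to start with centWave's prefilter off. The default, `c(3, 100)`, rejects traces without three scans of intensity 100 or more. Many real adducts in centroided TripleTOF data are weaker than that. Nearly every standard may thus appear as [M+H]+ while perhaps half lack the second ion that CAMERA needs.

1. We will select known compounds covering the retention and intensity ranges, taking care to include early eluters. Their adducts and fragments will be listed from raw spectra and checked for co-elution.
2. Initial picking will use `CentWaveParam(ppm = 15, peakwidth = c(5, 20), snthresh = 6, prefilter = c(0, 0), mzdiff = 0.01, noise = 0)`, with peak width adapted to our gradient. We will budget for longer processing and roughly two to three times as many features.
3. We will vary the prefilter and `snthresh`, adopting the strictest combination that preserves the listed ions. Adjusting `snthresh` alone is insufficient because it acts after the prefilter. Fine-tuning mass tolerance and peak width will have low priority.
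4. Features will be grouped with `groupFWHM` and annotated both with and without `groupCorr`. Genuine adduct peaks can be shifted or differently shaped, so we will reduce the cutoff if known pairs separate.
5. The outcome will be the number of correct neutral masses. Each failure will be checked for an undetected companion, a companion in another group or a missing adduct rule.
6. Unannotated features will be retained as tentative [M+H]+ and examined with findMAIN or mzAdan, which accept lone ions but generate more candidates.
7. We will overlay extracted ion chromatograms to catch mimics, such as creatinine read as dehydrated creatine, and inspect outlying mass errors, since [M+Ca-H]+ sits about 9 mDa below [M+K]+.

These settings rest on limited evidence, and the threshold depends on the intensity scale, so we will run the default alongside them. Our outcome will not measure false discovery rates or quantitative precision.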